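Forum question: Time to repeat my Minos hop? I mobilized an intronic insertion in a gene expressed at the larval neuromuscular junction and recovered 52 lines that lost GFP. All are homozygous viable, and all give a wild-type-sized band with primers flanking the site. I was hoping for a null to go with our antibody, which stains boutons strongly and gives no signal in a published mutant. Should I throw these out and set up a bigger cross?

Best answer: Stain homozygotes from all 52 first, alongside wild type and that mutant. A line can lose detectable protein despite complete excision and intact exons, and your PCR cannot see tiny or distant lesions. This rests on one characterized allele, so nobody can promise you a hit, but staining will tell you. Cross reproducibly dim lines to a deficiency and keep those that fail to complement. Then sequence their entire locus, introns included, against the parental chromosome. Don't use any line as a revertant control until its protein and phenotype prove normal.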